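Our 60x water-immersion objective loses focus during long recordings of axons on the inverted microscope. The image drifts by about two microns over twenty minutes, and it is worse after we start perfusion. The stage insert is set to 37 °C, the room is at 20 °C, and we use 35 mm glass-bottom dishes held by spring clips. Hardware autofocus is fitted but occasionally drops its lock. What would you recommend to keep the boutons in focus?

This is most likely thermal drift. The objective sits in a 20 °C room and draws heat from the dish through the immersion water, and perfusion then shifts the balance. Fit an objective heater and an inline solution heater, or use a 37 °C enclosure if you have one. Warm the system for at least an hour, and run perfusion for 10 to 15 minutes before recording.

The next suspect is flow flexing the glass or moving the dish. Use steady gravity feed at about 0.5 to 1 mL per minute, keep the bath level constant with continuous suction, and tape the tubing to the stage. A clamped dish holder or rigid chamber is better than spring clips.

The lost autofocus lock may come from evaporating immersion water. Use a water dispenser or an immersion fluid with a refractive index of 1.33, check for bubbles, and set the correction collar at working temperature.

To separate these, image beads stuck to a dish with autofocus off, first without flow and then with it. Slow creep suggests temperature, jumps or pulsing suggest mechanics, and a fading image with lost lock suggests immersion.

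If some drift remains, take five planes 0.5 microns apart and register them afterwards. For boutons close to the glass, an oil objective also works well and avoids evaporation.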